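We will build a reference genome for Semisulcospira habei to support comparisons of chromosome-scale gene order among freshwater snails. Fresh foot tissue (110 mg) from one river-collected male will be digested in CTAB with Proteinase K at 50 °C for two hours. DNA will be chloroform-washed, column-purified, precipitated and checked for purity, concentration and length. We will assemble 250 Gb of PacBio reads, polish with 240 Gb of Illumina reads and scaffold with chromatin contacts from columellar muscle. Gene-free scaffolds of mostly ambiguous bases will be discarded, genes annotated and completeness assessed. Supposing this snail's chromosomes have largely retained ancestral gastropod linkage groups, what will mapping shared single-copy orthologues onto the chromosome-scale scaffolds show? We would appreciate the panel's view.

Your comparison will set this assembly against genomes built from other tissues with other pipelines, so I would ask whether those differences could move orthologues between chromosomes. Using foot for sequence and columellar muscle for contacts should not, since both carry the same somatic genome. Snail mucus can reduce yield, but your cleanup and quality checks address that, and discarding gene-free scaffolds removes no markers.

Assembly and annotation errors will not cancel between species. Retained haplotigs can make single-copy genes look duplicated, and mistaken orthology adds stray matches. However, these would have to affect a large share of thousands of markers to obscure linkage groups, which is unlikely with your coverage and completeness checks. A scaffolding misjoin could mimic a fusion, but should show as a break in the contact map.

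Given your supposition, you should see clear blocks, with most orthologues from each ancestral group falling on one scaffold against a sparse background of exceptions. If this snail has fewer chromosomes than the comparator, several groups will share a scaffold, either side by side or intermingled. Expect chromosome membership to be better conserved than gene order, with diagonal runs against close relatives and filled rectangles against distant ones as inversions accumulate. Your plan should reveal that pattern.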